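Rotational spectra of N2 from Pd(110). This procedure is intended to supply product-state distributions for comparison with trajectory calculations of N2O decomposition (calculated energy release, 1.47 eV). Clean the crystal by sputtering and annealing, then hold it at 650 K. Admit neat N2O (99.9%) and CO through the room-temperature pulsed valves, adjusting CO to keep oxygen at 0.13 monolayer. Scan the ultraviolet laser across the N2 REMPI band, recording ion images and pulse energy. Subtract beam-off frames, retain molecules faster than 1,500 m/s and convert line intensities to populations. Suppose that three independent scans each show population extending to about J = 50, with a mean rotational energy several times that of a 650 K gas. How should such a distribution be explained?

The detector reports N2 in a given rotational state at the laser focus, wherever it came from, so I need to ask what I would see if the surface made no excited product.

Could it be N2 contaminating the beam? That would survive beam-off subtraction, but it is at most 0.1% of the N2O and arrives rotationally cold at roughly 600 m/s. The surface offers a kT of only 0.056 eV, whereas 1,500 m/s requires about 0.33 eV and J = 50 another 0.63 eV. A small thermal tail could pass the speed cut, but it could not supply that rotation.

A more serious rival is the laser itself. The usual N2 REMPI light, near 203 nm, also photolyses N2O, producing fast, rotationally hot N2 that the same pulse can ionise. Those fragments could survive both the subtraction and the speed cut. However, photolysis at this wavelength gives a distinctive distribution peaking around J = 70 to 75, with little below the mid-40s. If it dominated, I would see population climbing at J = 50. A distribution that fills the lower states and dies away there has the wrong shape, although photolysis could contaminate its last few lines. I would check those by scanning to higher J and repeating with N2O on and the crystal withdrawn.

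The surface reaction, meanwhile, has enough energy. A molecule at J = 50 and the cutoff speed carries about 0.96 eV, comfortably within 1.47 eV.

I would therefore explain the distribution as direct, nonthermal release from N2O decomposition. Repulsion as the N–O bond breaks in a bent transition state both accelerates and torques the N2, which escapes before equilibrating. I would compare it with trajectories using the same 1,500 m/s cut and consistent density or flux weighting.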